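A probe that recognises one form of its target can turn a change of form into an apparent change of amount. In mixed rat brain cultures, the lectin IB4 lights up round, activated microglia but can leave branched ones lost in the background. When a treatment rounds the cells up, the count rises, and they seem to have multiplied.

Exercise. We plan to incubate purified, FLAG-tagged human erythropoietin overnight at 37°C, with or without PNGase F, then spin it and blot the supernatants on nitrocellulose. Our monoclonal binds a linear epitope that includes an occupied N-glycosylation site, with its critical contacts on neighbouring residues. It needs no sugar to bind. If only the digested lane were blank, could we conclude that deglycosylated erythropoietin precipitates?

Solution. Here too, one probe compares two forms, and any preference between them will be read as abundance. The antibody stands for IB4, and digested protein for the overlooked branched cells. The conversion runs towards the possibly invisible form, so solubility could be underestimated.

PNGase F can erase detection by an antibody that spans a glycosylation site, even when that asparagine is not a critical contact. It leaves a charged aspartate there, which may be the reason. For this antibody that is only a suspicion, so probe supernatants and pellets for FLAG and stain both for total protein. Protein remaining in the supernatant would indicate lost recognition, whereas protein moving into the pellet would support precipitation. EndoH preserves the asparagine and may preserve the signal, but leaves complex glycans attached, so let the FLAG blot decide.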